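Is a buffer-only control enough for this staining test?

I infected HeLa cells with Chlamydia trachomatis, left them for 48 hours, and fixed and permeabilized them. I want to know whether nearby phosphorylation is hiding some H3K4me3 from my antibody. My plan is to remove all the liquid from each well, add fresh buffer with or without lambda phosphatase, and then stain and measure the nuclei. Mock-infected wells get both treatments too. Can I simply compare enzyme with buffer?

Yes, go ahead. Replacing the liquid matters when living infected cells get new medium midway through infection. That can dampen the histone hypermethylation seen a day later, which is why those experiments need undisturbed wells. Your cells were fixed before the exchange, so their metabolism has stopped and fresh buffer cannot feed them. Give both groups the same buffer, temperature, incubation time, and imaging settings. Then mask out the inclusions and compare phosphatase with buffer alone, separately for infected and mock-infected nuclei.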